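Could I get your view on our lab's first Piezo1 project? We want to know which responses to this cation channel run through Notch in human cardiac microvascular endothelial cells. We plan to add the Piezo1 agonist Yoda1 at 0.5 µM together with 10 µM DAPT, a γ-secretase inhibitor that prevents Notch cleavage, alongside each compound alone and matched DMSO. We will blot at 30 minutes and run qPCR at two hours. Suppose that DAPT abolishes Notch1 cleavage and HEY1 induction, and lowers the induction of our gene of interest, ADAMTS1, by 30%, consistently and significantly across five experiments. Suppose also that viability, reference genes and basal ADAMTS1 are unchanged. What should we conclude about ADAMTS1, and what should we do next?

It is tempting to say that Notch carries 30% of the ADAMTS1 response. That requires Yoda1 to deliver the same stimulus with and without DAPT, so I should consider what else changes when DAPT is present.

Solvent is matched, and stable viability, reference genes and basal ADAMTS1 argue against toxicity or a shifted denominator. Five consistent experiments make chance unlikely. Simultaneous addition might let some Notch signal escape, but cleavage and HEY1 induction are abolished. The remaining 70% therefore very probably needs no new Notch cleavage.

What about the missing portion? DAPT is a hydrophobic compound at twenty times the concentration of Yoda1. I know as background that Piezo1 is sensitive to its lipid surroundings, that Yoda1 is poorly soluble, and that 0.5 µM is generally submaximal. Modest interference with the channel or the agonist's availability could thus pass straight through to transcription. I don't know that this happens, but nothing here measures channel activity. The blot and HEY1 cannot help, because both would vanish whether Piezo1 opened normally or weakly. DAPT alone cannot help either, since there is no agonist response to diminish. A somewhat smaller calcium signal could reproduce every observation without Notch regulating ADAMTS1 at all.

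DAPT also blocks cleavage of other γ-secretase substrates, and that explanation survives too. However, testing the stimulus is quicker and determines whether the existing comparison is even fair.

I would conclude that ADAMTS1 induction at two hours is mostly independent of Notch cleavage, with a reproducible DAPT-sensitive component whose cause is unassigned. Next I would measure calcium entry evoked by 0.5 µM Yoda1 with and without 10 µM DAPT, using the same cells, medium and simultaneous addition. If entry falls, the 30% cannot be credited to Notch from these data. If entry is intact, I would block Notch transcription independently with dominant-negative MAML, and call that component Notch-dependent only if this reduces induction similarly and leaves DAPT with no further effect.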